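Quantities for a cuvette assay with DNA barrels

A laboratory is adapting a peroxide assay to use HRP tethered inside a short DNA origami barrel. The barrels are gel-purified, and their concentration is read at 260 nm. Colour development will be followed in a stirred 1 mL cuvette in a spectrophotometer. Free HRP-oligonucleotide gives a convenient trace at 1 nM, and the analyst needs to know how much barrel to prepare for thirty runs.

Measure the barrels against free conjugate in your own buffer and substrate before fixing quantities. Pilot 0.1–40 nM, and use blank-corrected initial slopes to calculate r, the rate per mole of origami divided by the rate per mole of conjugate. Then use 1 nM divided by r.

Equal concentrations can mislead because absorbance counts empty barrels and enclosure may alter catalysis. Open tubes at pH 5 can be about fivefold slower with oPD, and worse with TMB. Well-loaded closed cages can reach roughly tenfold higher turnover with ABTS at pH 7.5. This disagreement between laboratories is unexplained, so assume neither outcome.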